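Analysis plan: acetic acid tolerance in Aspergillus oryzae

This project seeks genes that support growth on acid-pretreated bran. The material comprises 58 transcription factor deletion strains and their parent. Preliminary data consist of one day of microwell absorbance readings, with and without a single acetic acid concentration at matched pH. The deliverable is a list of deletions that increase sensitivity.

No strain will be excluded on absorbance alone. Liquid readings can miss furfural sensitivity that Neurospora mutants show on agar. That evidence is narrow, so both formats will be compared here across the whole collection.

Parental dose responses will establish a moderate and a strong concentration for each format. Carbon source and pH will remain fixed. Three independent replicates will each include equal inocula, untreated controls and the parent.

Agar outcomes will be the delay before growth and the subsequent radial rate, followed for several days to allow recovery. Sensitivity will be expressed as S, the mutant's treated/untreated rate ratio divided by the parent's, with values below one indicating impairment.

Liquid outcomes, corrected for blanks and starting absorbance, will be added lag and endpoint inhibition (1 − treated/untreated). Outcomes will not be pooled.

A hit is any strain reproducibly impaired beyond parental variation on any outcome, at either dose, in either format. Hits will undergo germination counts, retesting on bran and complementation in the assay that detected them.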